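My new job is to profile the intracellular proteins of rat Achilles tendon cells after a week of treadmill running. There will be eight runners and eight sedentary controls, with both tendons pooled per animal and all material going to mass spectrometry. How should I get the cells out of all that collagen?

Freeing them means prolonged rough treatment, and anything alive will react before I measure it. Freshly cut pancreatic slices respond weakly to glucose, probably from the stress of cutting. They improve with a day's rest, but resting my cells would only take them further from the exercised tendon.

I suspect that digestion would raise stress proteins in both groups and bury the effect of running. Working fast with a translation inhibitor wouldn't halt signalling or degradation.

I don't need survivors, so I'll borrow the cartilage method: fix fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash, then use pronase and overnight collagenase. Cartilage still gives up its cells and about 7,000 proteins. Tendon may differ, so I'll first split spare tissue, fix before or after digestion, and look for usable yields with less HMOX1 in the portions fixed first.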